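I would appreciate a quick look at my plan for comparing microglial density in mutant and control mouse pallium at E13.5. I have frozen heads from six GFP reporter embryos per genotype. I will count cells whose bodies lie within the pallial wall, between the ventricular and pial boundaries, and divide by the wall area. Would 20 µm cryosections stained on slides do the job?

Most people would start with slide-mounted cryosections, and that is the right choice here. Such sections undercount and displace macrophages resting on the ventricular surface of the E13.5 pallium, so measuring those cells calls for thick slices stained inside agarose. Your cells lie within the wall, and the surface population never enters your count. Take sections at matched levels, stain both genotypes together, outline the wall and count cell bodies blind to genotype, with one density per embryo. Go ahead and section the frozen heads you have.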